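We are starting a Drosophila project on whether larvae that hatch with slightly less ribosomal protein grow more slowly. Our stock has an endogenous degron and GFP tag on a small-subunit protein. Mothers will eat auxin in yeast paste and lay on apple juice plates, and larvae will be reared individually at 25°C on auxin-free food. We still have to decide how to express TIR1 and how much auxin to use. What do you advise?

The usual fear is that dietary auxin will stunt the larvae, but yours won't be feeding on it. The harder problem is that the deficit must be present at hatching, well after you have acted on the mother. When a protein is removed at one stage and wanted low at a later one, success can depend on when and where the removal happens. A label such as "germline" doesn't tell you that, and extra inducer may not compensate.

C. elegans gives the warning. With gld-1p, active mainly in the distal germline, hatchling RPS-26 stays normal even at 1 mM auxin. The cause hasn't been established, so I can't say that flies will behave alike. I would suspect, though, that a driver confined to early oogenesis could leave your larvae fully supplied, and their normal growth would then mislead you.

Choose among drivers before you optimise feeding. The successful one in worms is sun-1p, which covers the germline and early embryo. There, 250 µM for 24 hours from L4 removes about 12% of the hatchling's protein and slows growth until levels recover in the first larval stage. Those amounts may not transfer, so try two or three fly drivers, including one that supplies TIR1 to the early embryo. Compare fluorescence per body area in newly hatched larvae with untreated controls of each genotype. Drop any driver that gives no change at a high dose, titrate one that responds, and begin measuring growth at hatching.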